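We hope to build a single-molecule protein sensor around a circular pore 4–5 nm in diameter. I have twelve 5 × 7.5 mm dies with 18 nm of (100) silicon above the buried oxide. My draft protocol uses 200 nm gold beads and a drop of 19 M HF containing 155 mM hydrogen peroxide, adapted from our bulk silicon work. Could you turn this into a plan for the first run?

Cut the peroxide to about 20 mM and leave the HF where it is. As drafted, your protocol will make the beads wander through the film, producing slits narrower than 10 nm and up to micrometers in length. The HF excess that serves you in bulk silicon does not prevent this. The beads probably remain attached and continue etching when peroxide is high. Make the whole reduction, because circular pores are unreliable at 40 or 80 mM.

On the day, add 16 mL of 49% HF to 8 mL of water, followed by 50 µL of 30% H2O2. A little of this on skin can kill, so follow your complete HF safety procedure. Tape the underside of one die, dispense 20 µL on top, and rinse after 60 seconds. The beads detach, leaving pores in your desired range.

Scan SEM fields several micrometers wide for oxide undercuts shaped like discs, 200–300 nm in diameter. Some of the pores they mark will have tracks next to them, so choose a track-free one for your sensor.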